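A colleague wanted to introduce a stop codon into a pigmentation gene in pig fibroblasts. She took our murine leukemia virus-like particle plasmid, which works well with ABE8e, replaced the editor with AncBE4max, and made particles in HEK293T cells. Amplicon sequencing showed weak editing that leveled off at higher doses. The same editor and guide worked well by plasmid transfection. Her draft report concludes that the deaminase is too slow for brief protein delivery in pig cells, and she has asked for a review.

The conclusion is premature, because nobody has measured how much editor the particles contain. Her plasmid retains the native viral Gag coding sequence. Gag and editor are translated as one protein, so that sequence can restrict supply even though the editor expresses well alone. ABE8e is fast enough that it may succeed despite poor loading. The plateau is also ambiguous, since helper Gag-Pol forms particles without cargo, and underloaded particles could saturate uptake.

The most useful change is to humanize the codons of the fusion's Gag. I would ask her to proceed as follows.

1. Order that segment with human-optimized codons and identical amino acids. Human producer cells translate it, so pig codon preferences are irrelevant.
2. Keep the export signals, protease cleavage site, localization signals, tag and editor sequence. Leave the separate Gag-Pol helper alone.
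3. Make native and recoded particles side by side, starting with 400 ng envelope, 3,375 ng helper, 1,125 ng fusion and 4,400 ng guide plasmid per 75 cm² flask.
4. Measure editor by tag or Cas9 ELISA and capsid by p30 ELISA. Estimate particles as 0.2 × p30 molecules / 1,800, assuming that 20% of p30 is in particles with 1,800 copies each. Use editor per p30 to separate loading from yield.
5. Run both dose curves, then compare a matched dose at several sites, pairing results by site.

Recoding can roughly double the cargo. If editing rises with it, supply was limiting. If cargo stays flat, she should check fusion expression and titrate the fusion-to-helper ratio. If only cargo rises, she then has reason to examine guide loading, cargo release, uracil repair and the deaminase.

Evidence for recoding is narrow, so her own comparison must establish the benefit in pig cells. The report should attribute any efficiency to the formulation tested.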